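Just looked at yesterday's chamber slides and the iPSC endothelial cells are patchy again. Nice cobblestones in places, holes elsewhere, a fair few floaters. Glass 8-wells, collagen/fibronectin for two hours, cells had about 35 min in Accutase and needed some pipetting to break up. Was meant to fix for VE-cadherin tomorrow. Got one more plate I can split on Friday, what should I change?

My best bet is poor attachment to the glass. Coat overnight at 37 °C on Thursday with 400 µg/mL collagen IV and 100 µg/mL fibronectin, and use tissue-culture-treated polymer slides if you have them.

Harsh pipetting may be adding to it. Check the Accutase from 15 to 20 minutes, stop once cells release easily, and pipette gently. Viability below about 80% points to the harvest. Seed densely, around 1 million live cells/cm² for brain-type differentiations, with 10 µM Y-27632 for the first 24 hours, which helps even freshly split cells attach and spread into a continuous sheet. Put some on coated plastic too, as a backup and to show whether glass is the problem.

Still fix tomorrow, since the cobblestone patches should show VE-cadherin.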